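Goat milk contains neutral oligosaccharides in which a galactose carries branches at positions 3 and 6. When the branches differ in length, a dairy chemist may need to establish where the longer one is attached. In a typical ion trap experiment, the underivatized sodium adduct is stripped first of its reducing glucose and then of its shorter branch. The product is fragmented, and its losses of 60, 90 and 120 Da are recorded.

The customary reading takes a leading 90 Da loss as evidence of 1→3 material, but this ignores the ion's history. A 1→6-linked hexose, ordinarily near 5:3.5:1, can give about 4:6:1 when its 3-branch has just been removed.

Reserve the 1→3 assignment for a 90 Da loss at least five times each other loss. Then repeat the experiment, removing the glucose last. A return to 5:3.5:1 supports a longer 6-branch with no need to invoke a mixture. Because the evidence is limited to branched mannose, confirm both patterns with a known milk oligosaccharide.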